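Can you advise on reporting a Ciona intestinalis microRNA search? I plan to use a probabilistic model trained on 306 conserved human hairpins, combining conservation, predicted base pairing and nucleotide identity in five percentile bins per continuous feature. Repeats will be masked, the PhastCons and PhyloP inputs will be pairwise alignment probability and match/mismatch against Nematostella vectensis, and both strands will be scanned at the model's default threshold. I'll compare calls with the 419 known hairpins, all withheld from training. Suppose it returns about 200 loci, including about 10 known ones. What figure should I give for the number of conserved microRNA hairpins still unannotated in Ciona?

The obvious reading is that 200 calls minus 10 known loci leaves about 190 new conserved hairpins. That requires most of the calls to be real, and treating it as the total also requires the search to find most real hairpins.

Your withheld set tests the second requirement, and recovery is only 10 of 419, or about 2.4%. The comparison genome is a likely reason. Nematostella is a cnidarian, and it shares essentially only miR-100 with bilaterians. Nearly all Ciona microRNAs, including those well conserved among chordates, will therefore have no counterpart to align. A model trained on conserved human hairpins will penalise them while favouring anything that does align and happens to fold, such as fragments of coding exons or structural RNAs. Pairwise scores also differ in meaning from the multispecies scores they replace, and percentile binning cannot restore the missing information.

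Correcting for sensitivity does not help. Dividing 190 by 0.024 gives roughly 8,000, but assumes that every new call is real, when precision is unknown and probably poor.

A better search would use Ciona savignyi and other tunicates, recalibrate the threshold, estimate false calls with decoy sequences, and check candidates against small-RNA reads.

The 190 therefore does not hold as an estimate, and this search supports no figure for the unannotated total. Report about 190 unvalidated candidates, together with the 2.4% recovery of known hairpins.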